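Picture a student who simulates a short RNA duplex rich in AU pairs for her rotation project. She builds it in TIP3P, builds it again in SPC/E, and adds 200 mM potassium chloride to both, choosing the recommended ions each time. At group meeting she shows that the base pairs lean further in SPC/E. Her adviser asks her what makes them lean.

You want to say water, don't you? But she also changed potassium. The version tuned for SPC/E spends more time touching phosphates and the major groove, so the same salt can mean more bound charge. That is probably the larger influence, though we have little evidence across sequences. How does she find out? She trades ion parameters between the waters, keeping the boxes and ion numbers alike. Then she measures inclination and counts potassium within about 3.5 Å of RNA in all four setups. If both follow the traded ions, she has her answer.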